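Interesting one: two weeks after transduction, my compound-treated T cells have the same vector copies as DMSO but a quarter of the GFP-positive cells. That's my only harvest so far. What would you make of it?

My best bet is that the compound has reduced expression from vector that is present, but one harvest can't separate that from a few other explanations. I'd consider them in this order:

1. The proviruses are silenced or weakly transcribed. The compound could affect chromatin or integration sites, or simply leave the cells less activated, which lowers promoter activity. Look for a dim shoulder on the GFP histogram, and compare cell size and CD25. Recovery after washout or restimulation would support this. Integration may have fallen too: with HIV reporters in dividing primary T cells, expressing cells appear to be outgrown while silent proviruses persist, so DMSO copies can drop to meet the treated ones. Whether this applies to vectors expressing no viral genes is uncertain.
2. The DNA is largely unintegrated. Standard copy assays also count episomes, which express poorly and persist when cells divide little. This becomes my first choice if the treated cells expanded much less, especially if the compound could inhibit integration. Alu-based PCR for integrated vector, alongside a 2-LTR circle assay, would test it.
3. The same copies sit in fewer cells. Copy number is an average, so a small, heavily transduced population could match DMSO. Those positives should be noticeably brighter, and sorted negatives should contain little vector.
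4. The copies are defective, which is mainly worth pursuing if the compound could disturb reverse transcription. Compare a GFP amplicon with your usual target, then sequence if needed.

Start today with the flow files and growth counts, checking live-cell gates and compound autofluorescence. If you still have cells, wash out the compound and restimulate half of each culture with CD3/CD28 for 48 to 72 hours. The most informative follow-up is to sort GFP-positive and negative cells and measure copies in each. Plenty of vector in the negatives points to silent, unintegrated or defective copies.

Before building on it, repeat with two or three donors, sampling on days 3, 7 and 14 and freezing pellets for DNA and RNA. Judge integration by Alu-LTR qPCR on day 3, then repeat it on the later pellets. If integrated copies fall faster in DMSO, your two-week count understates any inhibition. Include a raltegravir control for unintegrated vector, if this is lentivirus, and an arm given compound only from day 4. If late addition still lowers GFP, the effect comes after integration.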